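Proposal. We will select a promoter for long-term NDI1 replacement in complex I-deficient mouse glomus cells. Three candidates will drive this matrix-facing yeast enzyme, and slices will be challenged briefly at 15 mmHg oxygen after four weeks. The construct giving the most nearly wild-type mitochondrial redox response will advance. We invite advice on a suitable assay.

Review. The ranking asks how faithfully one enzyme impersonates another. Because a substitute may recover an output by generating it at a different site, scoring that output alone can reward the very departure one hopes to avoid.

The obvious score here is oxidation of the intermembrane space. NDI1 restores it, but also replaces the normal hypoxic decline in matrix reactive oxygen species with an increase, probably by shedding electrons when stalled. If that peroxide feeds the intermembrane signal, the apparent winner could have the most abnormal matrix.

The applicants should assay the compartment that NDI1 faces. They should use matrix-targeted roGFP, omit GFP markers from all constructs, and include wild-type and unrescued slices. Each recording should cover baseline, hypoxia and recovery, followed by 0.1 mM hydrogen peroxide. Rank constructs that restore responsiveness by their signed change in F400/F484, and do not call any of them normal if the matrix ratio rises.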